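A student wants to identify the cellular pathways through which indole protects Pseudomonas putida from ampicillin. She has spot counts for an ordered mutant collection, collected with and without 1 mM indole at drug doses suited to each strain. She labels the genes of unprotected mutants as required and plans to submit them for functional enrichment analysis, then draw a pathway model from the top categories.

Question 1. Why could her model be misleading?

Enrichment inherits the errors in her labels. Her set may mix mutants that cannot be protected with mutants that need less or more indole. A pathway that only alters the effective dose could then be drawn as indispensable.

Question 2. What should she do before running the enrichment?

She should replate the unprotected mutants and parent at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without each strain's ampicillin dose, enclosing concentrations separately. At each level she calculates S, the drug count divided by the drug-free count, and plots log10[S(i)/S(0)] against indole dose i. Remaining nonresponders get 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. She cannot predict the shifts, because the evidence is qualitative and chiefly from P. aeruginosa.

Question 3. Which genes belong in the required set?

Only those whose mutants give flat curves across tolerated doses, and regain protection on complementation, qualify within that range. She should analyse shifted peaks separately as possible dose modifiers, and reduced peaks as possible contributors.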